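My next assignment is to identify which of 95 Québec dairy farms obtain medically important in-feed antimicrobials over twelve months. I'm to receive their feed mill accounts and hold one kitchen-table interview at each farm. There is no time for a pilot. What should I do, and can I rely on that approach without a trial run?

I can rely on adding veterinary records, which find buyers that mill accounts and interviews both miss, even when those agree. Clinic premix sales bypass mills; the interview gap is unexplained. I'll gather every practice's prescriptions and sales, compare them with my list farm by farm, add extra buyers and list unfilled prescriptions separately.

Asking specifically about outbreak treatments is worth trying, but I can't depend on it to recover anyone.

I'll proceed with the records check without a pilot, and call my count a minimum if I can't get the records.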